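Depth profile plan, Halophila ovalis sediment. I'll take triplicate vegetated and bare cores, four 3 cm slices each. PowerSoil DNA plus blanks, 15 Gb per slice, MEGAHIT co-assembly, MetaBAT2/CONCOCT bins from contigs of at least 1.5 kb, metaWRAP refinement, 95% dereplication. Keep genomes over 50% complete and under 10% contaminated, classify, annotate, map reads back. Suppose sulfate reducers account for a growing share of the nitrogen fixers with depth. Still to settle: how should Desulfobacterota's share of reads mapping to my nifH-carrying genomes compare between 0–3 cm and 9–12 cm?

Binning groups contigs by composition and coverage, and mapped reads then track each genome's relative abundance. A misbinned nifH contig could put a genome in the wrong category. To reverse a phylum-level trend, though, such errors would have to involve abundant genomes with the opposite depth pattern. Coverage across 24 slices, refinement and the contamination filter make that unlikely, even if an occasional bin is wrong.

Most sulfate reducers in marine sediment belong to Desulfobacterota, so their share of reads mapping to nifH-carrying genomes should be higher at 9–12 cm than at 0–3 cm. I'll calculate the difference within each core and summarise vegetated and bare cores separately.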